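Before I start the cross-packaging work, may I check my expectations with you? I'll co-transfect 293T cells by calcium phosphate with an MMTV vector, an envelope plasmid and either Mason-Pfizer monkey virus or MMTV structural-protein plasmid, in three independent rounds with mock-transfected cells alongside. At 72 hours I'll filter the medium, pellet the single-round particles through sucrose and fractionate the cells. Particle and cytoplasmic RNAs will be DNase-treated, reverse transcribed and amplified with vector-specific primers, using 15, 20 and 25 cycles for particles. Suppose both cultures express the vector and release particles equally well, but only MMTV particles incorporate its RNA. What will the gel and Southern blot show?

If this experiment misled you despite clean mocks, the likeliest culprit would be vector plasmid. Mock cells never receive it, so they can't reveal DNA that travels with fine calcium phosphate precipitate, pellets through sucrose and survives DNase. That would put a band in the Mason-Pfizer particle lanes and mimic cross-packaging.

To matter, though, the surviving DNA would have to approach the amount of cDNA from packaged RNA. Filtration, RNA extraction and a working DNase digestion should leave far less than that, and stopping at 25 cycles limits the visibility of traces. Carryover should also be similar in both cultures, so it would be unlikely to create an MMTV-only signal. A no-RT reaction from each preparation would check this cheaply.

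Expect comparable vector bands in both cytoplasmic samples. MMTV particles should give a band of the expected size that strengthens from 15 to 25 cycles, perhaps visible only on the Southern at 15. Mason-Pfizer particle lanes should be blank, or show at most a trace on long exposure, and mocks should be blank throughout. The Southern should confirm that the bands are vector sequence.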